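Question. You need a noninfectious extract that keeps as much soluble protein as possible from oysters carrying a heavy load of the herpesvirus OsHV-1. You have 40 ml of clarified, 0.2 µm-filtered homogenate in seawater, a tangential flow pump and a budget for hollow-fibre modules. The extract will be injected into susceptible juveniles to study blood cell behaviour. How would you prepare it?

Model answer. The product enters a system that amplifies whatever contaminant remains. Such systems can respond fully to a small share of the usual stimulus, just as yeast can grow on an amount of spliced gene product that barely shows on a blot.

Here virus is the scarce ingredient, and death replaces growth. Picking the most open membrane that should exclude virions could remove most of them and still cost us the animals.

It is an empirical fact that 750 kDa fibres can pass about 5% of OsHV-1, with little loss of lethality, probably because mortality remains saturated. I would therefore choose by infectivity. I would run 10 ml through 750, 500 and 300 kDa, concentrating tenfold each time and feeding the permeate onward. After restoring fractions to the starting volume with virus-free seawater, I would measure genomes by qPCR and survival against feed and seawater. Limited evidence points to 500 kDa, but I would retest its permeate when filtering the remaining homogenate directly.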